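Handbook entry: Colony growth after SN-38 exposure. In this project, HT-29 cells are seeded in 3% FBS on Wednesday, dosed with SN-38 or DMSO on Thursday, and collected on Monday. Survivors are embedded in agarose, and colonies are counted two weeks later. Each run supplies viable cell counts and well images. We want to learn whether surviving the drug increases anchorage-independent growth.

A quick comparison with DMSO could credit SN-38 with an ability the cells already had. Days in reduced serum can suppress the control's colony formation despite full serum in the gel. This is not established across lines, so test ours.

1. Pilot untreated cells after five days in 3% or 10% FBS. If they form colonies equally well, the matched pair suffices.
2. Otherwise, run DMSO and SN-38 at both levels. A 3% control alone can inflate the gain, and a 10% control alone can conceal it.
3. Hold each pair's serum constant from seeding, because attachment or recovery in full serum might shift the baseline.
4. Harvest identically and embed 5,000 viable cells per well in triplicate, with 10% FBS in both layers, so that only the preculture differs.
5. Read the 10% DMSO wells first. Growth there shows that the assay works.
6. Divide colonies by viable cells plated, then subtract DMSO from SN-38 within each serum level, since ratios are unstable near zero. Claim a broader gain only if both levels show an increase.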